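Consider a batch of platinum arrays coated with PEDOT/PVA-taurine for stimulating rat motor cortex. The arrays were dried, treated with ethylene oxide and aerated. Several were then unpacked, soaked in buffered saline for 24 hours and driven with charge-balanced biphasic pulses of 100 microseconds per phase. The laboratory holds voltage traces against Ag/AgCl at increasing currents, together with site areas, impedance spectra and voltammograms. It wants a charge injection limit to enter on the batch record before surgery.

Begin by placing the measurement in the history of the device. A limit recorded on freshly made PEDOT/PVA-taurine can overstate what is available at surgery, because drying and ethylene oxide treatment appear, on limited evidence, to lower it even when charge storage capacity looks steady. These traces, however, were recorded after sterilisation and rehydration. Any processing loss is already in them, so the ordinary calculation applies.

1. On each trace, identify the access voltage, which is the immediate step at pulse onset.
2. Subtract it from the voltage at the end of the cathodic phase to obtain the electrode polarisation.
3. Find the current at which the polarisation reaches −0.6 V against Ag/AgCl.
4. Multiply that current by the phase width and divide by the geometric site area. Current in milliamperes, a width of 0.0001 s and area in square centimetres give the limit in mC/cm².
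5. Average the sites within each array, then set the expected value and tolerance from the array means.
6. Enter these on the batch record with the phase width, electrolyte, impedance and charge storage capacity.

The result is the pre-implant baseline. It needs no further sterilisation experiment, and deducting an allowance for processing would count the same loss twice.

If an insertion check is required, advance dry test arrays into 0.6% agarose at 2–6 mm/s, measure them in place and after withdrawal, and compare with this baseline. Little change is expected. Examine the coating as well, since a partly detached layer can still give good readings, and remember that agarose does not reveal every failure that tissue can cause.

As with any saline figure, the recorded limit does not establish safe charge in the brain. Check polarisation again after implantation, using the pulse width planned for the experiment.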